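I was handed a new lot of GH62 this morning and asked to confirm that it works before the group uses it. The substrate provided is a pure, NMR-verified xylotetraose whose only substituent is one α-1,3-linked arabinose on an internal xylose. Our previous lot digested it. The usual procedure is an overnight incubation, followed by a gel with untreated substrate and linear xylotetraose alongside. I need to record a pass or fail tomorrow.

Could a healthy enzyme leave this band untouched and make me reject a good lot? That can happen when an arabinose has another arabinose or a glucuronic acid on the very next xylose. GH62 may then fail despite abundant enzyme and time, and I would need GH51 to remove the residue. Accounts of that effect vary between labs, so for crowded samples I would first check our enzyme against known adjacent and isolated branches.

This molecule has just one substituent, though. The neighbouring xyloses are bare, and nothing caps the arabinose. There is no crowding to allow for, and a GH51 digest would add nothing to the decision.

I will follow the usual procedure. I will incubate substrate with and without the new lot, label both samples and run them beside the standard. If the band leaves its untreated position and lines up with xylotetraose, the lot passes. If it stays, I will check the buffer and setup, repeat once, and fail the lot if nothing changes.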